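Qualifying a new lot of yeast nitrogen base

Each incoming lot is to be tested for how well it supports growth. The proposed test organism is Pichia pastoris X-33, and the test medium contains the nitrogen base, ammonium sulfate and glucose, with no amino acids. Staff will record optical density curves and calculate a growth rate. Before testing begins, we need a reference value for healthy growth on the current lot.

1. Prepare the current lot with and without histidine. X-33 is slowed by omitting histidine from synthetic complete medium, so an unsupplemented reference might understate healthy growth. The effect is not established in a minimal recipe like ours.

2. Inoculate replicates of X-33 and its unmutagenized ancestor, CBS7435, into both versions. The ancestor shows whether any benefit is peculiar to our test strain.

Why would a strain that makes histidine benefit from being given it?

The cause is unsettled. Its His4 enzyme has glycine in place of a conserved cysteine at position 557 and may work poorly. More than 70 other inherited mutations could also contribute.

3. Read OD frequently, and record lag separately from the exponential slope of ln(OD) against time, because either could change.

4. Compare the responses. Improvement in X-33 alone indicates its own histidine limitation, whereas equal improvement suggests general nutrition. If histidine helps, try more, since no sufficient dose has been established.

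5. Write histidine into the lot test unless X-33 showed no benefit, and state the strain and recipe with the reference value.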